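How many species can one peak or band contain? When an antibody fragment is purified from bovine plasma, cattle light chains of similar size leave the sizing column with it, and the single symmetrical peak exaggerates purity. When the protease SPRTN trims a tiny piece from histone H1, the trimmed protein can run with the intact one, hiding real activity. Both measurements merge different molecules.

**Worked case**

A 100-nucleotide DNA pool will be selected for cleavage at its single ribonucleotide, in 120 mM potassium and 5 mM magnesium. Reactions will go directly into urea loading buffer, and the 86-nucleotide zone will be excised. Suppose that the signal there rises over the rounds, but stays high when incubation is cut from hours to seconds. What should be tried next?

This zone is also defined by migration alone, and will collect whatever moves at that speed. Like the light chains, an impostor would inflate the yield. The histone error is reversed, because here uncut material passes as cut, and gets amplified.

Carried-over salt lets intact guanine-rich strands fold within minutes of cooling, remain folded in urea and run with the product. Test a winning sequence made without its ribonucleotide, using the original workup. A persistent fast band cannot be RNA cleavage.

If folders dominate, restart from an early pool. Chelate with twofold excess EDTA, ethanol-precipitate, and wash with 70% ethanol. Redissolve in urea–EDTA buffer without added salt, heat for five minutes at 90 °C, and load at once.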